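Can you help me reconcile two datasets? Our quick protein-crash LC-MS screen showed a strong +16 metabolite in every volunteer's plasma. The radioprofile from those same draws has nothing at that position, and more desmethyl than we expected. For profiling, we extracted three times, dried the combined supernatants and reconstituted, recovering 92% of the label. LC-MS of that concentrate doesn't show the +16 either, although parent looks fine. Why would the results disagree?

My best bet is that the +16 decomposes to desmethyl during the profiling workup. An N-hydroxymethyl metabolite can do this by losing formaldehyde. Tertiary amine N-oxides can also lose a methyl group or revert to parent, particularly with heat and iron from hemolysis. Either explains the extra desmethyl, while recovery stays high because the label remains in the products. Its absence by LC-MS in the concentrate points to preparation rather than detection.

Less likely, it is a minor metabolite that ionizes strongly and was lost in the missing 8%. That would not explain the desmethyl.

To distinguish them, crash a fresh aliquot cold and analyze half immediately. Dry and reconstitute the other half, matching the final solvent and dilution. Also sample each of the three extractions, since drying may not be the responsible step. Loss of +16 with gains in desmethyl or parent indicates conversion, whereas loss alone suggests poor extraction or redissolution, so count the pellet and a tube rinse. An N-oxide typically elutes near or just after parent and is reduced by titanium(III) chloride, while formaldehyde loss (30.011 Da) in MS/MS favors N-hydroxymethyl. Spiking a synthetic standard or in vitro incubate into blank plasma and running both procedures would confirm conversion.

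For the repeat, extract cold and quickly, and concentrate without heat or going to dryness. If losses persist, use solid-phase extraction, or fractionate diluted crash supernatant and count offline. Until then, treat the radioprofile's desmethyl and parent as possibly overestimated, and report the +16 as circulating but unquantified. Don't infer its abundance from its MS signal without a calibrated, stability-controlled assay.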